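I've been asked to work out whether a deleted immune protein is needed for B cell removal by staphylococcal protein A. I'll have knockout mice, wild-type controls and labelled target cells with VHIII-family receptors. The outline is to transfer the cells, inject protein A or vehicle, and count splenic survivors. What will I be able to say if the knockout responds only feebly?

I couldn't say much yet, because each mouse supplies one of my reagents. Protein A needs the animal's IgG. In C1q knockouts, poor depletion climbs roughly twofold, to normal, with human polyclonal IgG. My line need not behave that way, but if it does, I'd be calling a dispensable protein essential.

I'll therefore save serum before starting. Equal responses would answer my question as they stand. A feeble one means immunoassays for total IgG, protein A-binding IgG and subclasses, since mouse subclasses are far from interchangeable here.

If those differ, I'll try 1 mg of human polyclonal IgG intraperitoneally in both genotypes, 24 hours ahead of transfer, alongside unsupplemented mice. I must avoid monoclonal VHIII-family IgG2a, which risks rapid death on challenge. Four hours after transfer I'll give 1 mg of endotoxin-free protein A or vehicle by the same route, then count 72 hours later. Each genotype and IgG condition gets its own 1 − (treated recovery / mean vehicle recovery).

Matching sera or a stubborn gap will mean adding the protein back or blocking it acutely. If the gap closes, I'll claim only that the protein isn't needed with this IgG on board.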